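**Too much neutralizing antibody can hide a rescue**

When conditioned medium with raised CXCL8 and CCL2 slows trophoblasts in a scratch assay, a low dose of antibodies against both chemokines restores closure. Twice that dose gives no rescue and also slows cells in control medium. Testing only a high dose can therefore make you dismiss chemokines that matter.

The likely explanation is that migration needs some CXCL8 and CCL2 but is slowed by an excess, so too much antibody removes the baseline. A side effect of the antibody preparations, such as a contaminant, remains possible.

Use the two antibodies together at 0.5 µg/mL each, not 1 µg/mL. Preincubate them with the medium for 1 hour and leave them in for the 18-hour assay. To see what each contributes, also test them singly at 0.5 and 1 µg/mL. A single antibody at 0.5 µg/mL can fail where the pair works. At 1 µg/mL, it can rescue medium from heavily infected cells, but it also slows the control.

Run every dose in both treated and control medium, with antibody-free wells and isotype controls matched for total antibody. Judge rescue against unblocked control medium, because matching a slowed control does not show recovery.

With other cells, antibodies or readouts, compare your planned dose with half of it, reading before the control reaches its maximum. If the planned dose rescues less, or slows the control without rescuing, titrate down. If the isotype also slows cells, change the reagent. If the planned dose fully rescues, keep it. If neither dose rescues and the control is unchanged, widen the range before dismissing the factor. This check detects the problem without identifying its cause, since an isotype may lack the harmful ingredient.

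The loss of rescue is established for scratch closure by Swan-71 trophoblasts in medium from *Brucella*-infected, decidualized T-HESC stromal cells, using R&D Systems antibodies. The best dose may differ elsewhere, and the direction depends on the readout. Either antibody increases invasion even in control medium, which can mimic a rescue.

A neutralizing dose that leaves the control unaffected is unlikely to be hiding a rescue. One high dose also suffices when it fully rescues without boosting the control and the isotype is inert. When a high dose fails to rescue and slows the control, lower it before ruling the factor out.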